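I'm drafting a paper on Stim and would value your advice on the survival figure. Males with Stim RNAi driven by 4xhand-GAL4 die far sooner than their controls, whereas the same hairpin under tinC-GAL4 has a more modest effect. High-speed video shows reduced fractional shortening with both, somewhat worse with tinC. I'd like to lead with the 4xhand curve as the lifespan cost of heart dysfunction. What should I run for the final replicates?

Your milder heart defect is killing faster, which points to something noncardiac. Look at the wings. Stim knockdown with 4xhand blisters and tears them, probably via the wing hearts, whereas tinC spares them. Normal-winged controls leave this uncorrected, and over half your gap could disappear.

For the final replicates, collect males on eclosion day, count age from then, and score wings without selecting on them. Immediately remove both wings near the hinge from knockdowns and controls alike, matching the brief CO₂ treatment. After they recover, maintain up to ten per vial at 25 °C, with fresh food and a count of dead and stuck flies every three days. Use at least three independent cohorts of roughly 30 per genotype.

Lead with the difference between the wingless Kaplan–Meier medians. Repeat tinC alongside, expecting a similar deficit. Include winged 4xhand groups as well, and subtract the wingless deficit from theirs, because the wing share is not firmly established. In the paper, describe trapping as a likely explanation and acknowledge that other hand-expressing tissues could still contribute.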